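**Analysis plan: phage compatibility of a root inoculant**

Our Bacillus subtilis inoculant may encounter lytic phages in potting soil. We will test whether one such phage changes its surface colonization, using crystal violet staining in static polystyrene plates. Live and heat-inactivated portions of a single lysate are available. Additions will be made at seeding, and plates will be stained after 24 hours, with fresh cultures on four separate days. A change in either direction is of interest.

**Reference group.** All effects will be calculated against wells given plain medium (U), matched in volume to the live lysate (P) and identically diluted heated lysate (H). Although H shares its source with P, it can increase biofilm without infecting anything. If both portions stimulated attachment equally, comparing them would suggest that the lysate did nothing. A raised baseline would also magnify any apparent reduction.

**Primary estimates.** For each day, we will subtract cell-free blanks, average replicate wells, and compute 100 × (P − U) / U. We will report 100 × (H − U) / U as a distinct treatment effect, then summarize each across days.

**Neutrality check.** Experience with heated lysate varies between laboratories and does not predict how our strain will respond. We will tabulate H/U and regard the references as equivalent only if it is consistently close to one.

**Secondary analysis.** The comparison of P with H will show whether heating changes the lysate's effect. We will not interpret it as the effect of infection alone.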